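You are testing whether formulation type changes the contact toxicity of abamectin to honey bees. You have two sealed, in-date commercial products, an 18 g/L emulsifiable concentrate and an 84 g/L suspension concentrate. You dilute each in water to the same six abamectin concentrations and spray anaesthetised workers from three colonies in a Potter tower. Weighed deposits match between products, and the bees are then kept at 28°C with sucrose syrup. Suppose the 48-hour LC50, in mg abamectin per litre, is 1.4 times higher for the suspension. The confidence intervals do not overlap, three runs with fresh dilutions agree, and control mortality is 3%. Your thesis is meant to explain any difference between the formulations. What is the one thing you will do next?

A 1.4-fold difference is modest, but three agreeing runs and separated confidence intervals make chance an unlikely cause. Control mortality of 3% argues against damaging anaesthesia or handling, and using the same colonies and holding conditions leaves little room for those to favour one product.

It is tempting to move straight to mechanism. At equal abamectin concentrations, the emulsifiable concentrate supplies nearly five times as much product, and its solvents could carry dissolved abamectin through the cuticle more readily. That is plausible, but it presumes the bees received equal doses. A shortfall of about 29% in the suspension's delivered abamectin would account for your entire result.

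The matching deposits seem to settle this, and they do exclude a difference in how much liquid the tower delivers. However, what you weighed was almost entirely water. Weight stands in for dose when you spray a uniform solution of known strength. One of your products consists of solid particles, which can settle in the bottle, dilution vessel or reservoir, and both strengths come from labels.

Sealed, in-date containers make serious degradation unlikely, but actual content can still differ somewhat from the label. That alone would probably not produce the whole gap, though it could combine with particle losses to explain much of it. Fresh dilutions would reproduce the same bias each time, because they share the same bottles and handling.

An experiment with solvents or formulation blanks would inherit that uncertainty. Adding solvent to the suspension might raise mortality by improving either delivery or penetration, and your thesis needs to tell those apart.

Your next step should be to measure the abamectin actually deposited by each product. Spray replicate glass collectors at the bees' position, using dilutions spanning the two LC50s and your usual timing, then assay the extracts by HPLC and restate the LC50s as measured deposits. Check extraction recovery for both formulations. If the gap closes, the explanation is dose, and whatever remains is a difference in toxicity worth pursuing. I think some difference will probably survive, but I am much surer that you need this measurement before attributing it to formulation.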